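A fly neurobiologist would naturally assume that an inactivated synaptic blocker does nothing. Yet disabled tetanus toxin light chain can slightly reshape a neuron's branches, possibly because some activity remains. When it shifts them the same way as the active form, the measured difference shrinks. More generally, a baseline that has travelled partway toward the treatment leaves less distance to measure.

Take that thought into ageing research.

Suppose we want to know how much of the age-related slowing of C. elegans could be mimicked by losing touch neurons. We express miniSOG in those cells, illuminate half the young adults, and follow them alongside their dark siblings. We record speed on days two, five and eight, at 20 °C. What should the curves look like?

You may picture the illuminated curve starting well below the other. But our dark worms, like the control flies, contain a tool merely presumed idle. If it already slows them, the curves could overlap from the start, and we would wrongly decide that losing touch neurons mimics nothing of old age.

This can happen with miniSOG in touch neurons: crawling can be impaired with no illumination. We don't know the mechanism, and different labs find different things, so measure it yourselves. At every age, include lit and dark transgene-free animals of matching background, and record undisturbed hermaphrodites on food. Read the two dark curves first. If the carriers' curve lies lower, overlapping siblings settle nothing, and you should try an independent or lower-expression line.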